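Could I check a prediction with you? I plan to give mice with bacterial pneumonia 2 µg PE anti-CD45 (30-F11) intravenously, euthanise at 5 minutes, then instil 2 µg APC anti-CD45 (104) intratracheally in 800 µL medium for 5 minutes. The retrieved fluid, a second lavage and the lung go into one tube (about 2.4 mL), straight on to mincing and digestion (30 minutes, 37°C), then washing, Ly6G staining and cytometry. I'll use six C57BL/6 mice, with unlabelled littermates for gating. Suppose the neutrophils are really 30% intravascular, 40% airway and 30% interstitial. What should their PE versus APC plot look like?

I first want to check that each antibody can label its compartment. C57BL/6 mice carry CD45.2, which clone 104 recognises, and five minutes should suffice for accessible cells. If labelling stopped there, I'd expect 30% PE-only, 40% APC-only and 30% double-negative.

But the lavage also carries unbound antibody into the digestion tube. Up to 2 µg in 2.4 mL is about 0.8 µg/mL, an ordinary staining concentration. Mincing exposes blood and interstitial neutrophils to it, and digestion doubles as a 30-minute stain before the first wash. Airway cells would have to absorb nearly all the antibody to prevent this, which I doubt even in pneumonia. Nor would I count on a brief dose of 30-F11, a different clone, to block it.

Could trapped blood do the same with PE? Roughly 50 to 100 µL would carry only a few percent of the dose, so I'd expect a dim shift that leaves vascular cells distinguishable. Unlabelled littermates cannot control for either transfer.

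So I predict two main populations: about 30% PE-bright and APC-positive, and about 70% PE-low or negative and APC-positive, with the PE-only and double-negative quadrants nearly empty. True airway cells may be brighter for APC, but probably not cleanly separable, so interstitial cells would pass as airway cells and vascular cells would suggest barrier leak. To recover 30/40/30, I'd wash the lavage cells separately and neutralise antibody remaining in the lung before mincing, for example with excess recombinant CD45 recognised by both clones. Dye-marked, unstained leukocytes added at mincing should then remain negative.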